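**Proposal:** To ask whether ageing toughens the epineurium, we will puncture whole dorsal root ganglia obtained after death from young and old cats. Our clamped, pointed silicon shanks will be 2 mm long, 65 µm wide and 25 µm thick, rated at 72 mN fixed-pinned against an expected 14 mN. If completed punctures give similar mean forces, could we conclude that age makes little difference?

**Review:** This instrument's range depends on a rounded specimen keeping its tip still. A column whose tip strays buckles early, and a gauge that gives way early reports only the easy cases.

Ganglia don't reliably pin even sharp shanks, probably because of sliding and rolling. Your ceiling could therefore be as low as 9 mN on some attempts. Tough sheaths would preferentially drop out of the data, pulling the means together and hiding a real effect of age.

Size the shanks as fixed-free, with an effective length factor of 2. That requires about eightfold stiffness, or doubled thickness, for the same load, and any margin comes afterwards. To preserve your cross-section, shorten it to 0.8 mm, giving about 55 mN. Confirm that this comfortably exceeds the forces in your toughest specimens, and report every attempt that bows.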